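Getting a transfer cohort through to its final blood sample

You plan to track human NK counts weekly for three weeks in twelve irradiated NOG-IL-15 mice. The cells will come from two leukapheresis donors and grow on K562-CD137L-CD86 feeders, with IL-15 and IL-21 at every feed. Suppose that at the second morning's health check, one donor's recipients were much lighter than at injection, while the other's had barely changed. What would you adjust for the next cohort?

This pattern is expected when cytokines stay in the culture until harvest. Weight drops 24–48 hours after transfer, by an amount that depends on the donor, and irradiation makes it worse. Apply your approved humane endpoints to affected animals. Simply discarding the donor would leave the same risk with the next one, so correct the preparation.

1. Wash the cells 2–4 days before the end of the roughly fourteen-day expansion, and finish the culture without cytokines. This is the step that prevents the loss, and it does not reduce persistence at three weeks.
2. Keep conditioning mild, for example 0.9 Gy four days before transfer. These mice cope poorly with 1.5 Gy.
3. Inject ten million rested cells intravenously at one time, and give vehicle to a few identically irradiated mice.
4. Weigh all animals beforehand and daily for three days or more, since protection has not been confirmed for every donor.
5. If weight still falls, consult the vehicle group. If it falls there too by a similar amount, review irradiation and handling. If it falls only with cells, start by trying a longer rest or a different donor.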